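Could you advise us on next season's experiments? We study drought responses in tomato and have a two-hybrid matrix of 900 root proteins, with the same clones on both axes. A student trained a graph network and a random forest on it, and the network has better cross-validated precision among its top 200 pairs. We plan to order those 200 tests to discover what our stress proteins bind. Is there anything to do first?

Mask every pairing of a protein with itself and rerun the comparison before ordering anything. In each fold, delete those pairs from the candidates and the withheld positives, leave out training pairs, and select a fresh 200 per model. Recalculate precision and area under the precision-recall curve. When ranking partners for one stress protein, exclude it from its own row.

The reason is that self-pairs usually have a much higher hit rate. A model can win by proposing homodimers, and your new tests would confirm them while revealing few partners. I don't know that your network does this, so count the self-pairs in both original lists. If both have only a handful, precision will barely change.

Assess homodimer prediction on its own, against self-pairs picked randomly or by number of training interactions. Prefer the network for your purpose only if its lead survives masking and it beats ranking by the product of the two proteins' training degrees.

Order from the masked list, add positive and random reference pairs, and report positives/(positives + negatives), listing autoactivators and failed tests separately.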